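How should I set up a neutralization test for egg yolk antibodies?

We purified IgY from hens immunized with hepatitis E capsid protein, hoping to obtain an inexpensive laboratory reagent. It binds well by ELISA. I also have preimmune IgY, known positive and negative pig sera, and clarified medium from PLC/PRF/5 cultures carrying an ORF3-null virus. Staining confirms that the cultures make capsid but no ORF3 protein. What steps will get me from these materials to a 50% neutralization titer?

The usual approach is to mix the medium directly with antibody, reasoning that virus without ORF3 must lack its envelope. That reasoning fails for your producer cells. Whereas A549/D3 cells release very little of the mutant, PLC/PRF/5 cells release close to wild-type amounts, and the particles are still quasi-enveloped. Even excellent IgY could look useless because it cannot touch the capsid. Pelleting does not help, so use detergent as you would for wild type.

1. Combine 900 µL of clarified medium with 100 µL of 10% (w/v) sodium deoxycholate in water. Prepare a mock aliquot with water alone.
2. Hold both at 37°C for 2 hours. This stripping is the step that matters most.
3. Centrifuge in 50 kDa polyethersulfone ultrafiltration units at about 3,300 × g for 10 minutes, and save what stays above the filter.
4. Put virus-free medium through the same treatment and onto your readout cells. Add buffer exchanges if it is toxic.
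5. Titrate the processed virus in focus-forming units. RNA counts mislead because the mutant needs several times more genomes per focus. Verify that your readout cells support foci, particularly if they are A549/D3.
6. Run your control sera against both preparations. Dose-dependent neutralization only after detergent indicates shielding, while scattered infection throughout the positive series suggests leftover envelope.
7. Pilot about 100 focus-forming units with fourfold dilutions of immune and preimmune IgY for 1 hour at 37°C, then inoculate cells. Report the reciprocal dilution that halves the focus count.

To confirm stripping, run both preparations on 10–60% iodixanol at 255,000 × g for 4 hours at 4°C and measure RNA in each fraction. Look for a shift toward higher density, roughly from 1.17 to 1.24 g/mL.

Keep these controls, because the supporting evidence covers only one genotype 3c strain and does not include IgY. Your titer will not establish protection against enveloped virus.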